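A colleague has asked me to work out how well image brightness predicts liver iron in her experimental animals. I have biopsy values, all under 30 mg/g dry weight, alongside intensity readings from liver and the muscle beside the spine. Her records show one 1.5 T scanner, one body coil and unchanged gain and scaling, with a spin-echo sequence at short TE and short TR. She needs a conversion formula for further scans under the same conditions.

The standard move is to normalize liver to muscle, but that makes the muscle's scatter part of my measurement. With her unchanging setup, I would get almost no correction in return, and short TR at these concentrations is where that trade looks worst.

I will therefore regress ln(iron) directly on mean liver signal, S, and give her iron = exp(a + b × S), valid only for those settings. Since support for this is modest, I will also calculate the ratio's errors on animals excluded from fitting, and switch only if they are lower.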